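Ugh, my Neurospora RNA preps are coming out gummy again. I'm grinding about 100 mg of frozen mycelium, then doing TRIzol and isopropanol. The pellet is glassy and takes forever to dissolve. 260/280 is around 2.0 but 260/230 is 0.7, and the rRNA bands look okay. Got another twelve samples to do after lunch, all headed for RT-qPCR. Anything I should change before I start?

Yes, switch to a high-salt precipitation, because that glassy pellet is most likely polysaccharide. Carried-over guanidine may also be lowering your 260/230.

- Use about 50 mg of mycelium per mL of TRIzol, and spin at 12,000 g for 10 minutes at 4°C to remove debris before adding chloroform.
- Per mL of TRIzol, add 0.25 mL isopropanol and 0.25 mL of 0.8 M sodium citrate with 1.2 M NaCl to the aqueous phase. Precipitate for 10 minutes at room temperature.
- Wash twice with 75% ethanol, dry briefly and dissolve at 55°C.

If you can't make the salt solution today, use a plant RNA column or freeze the homogenates at −80°C. Your earlier preps are probably rescuable with 2.5 M LiCl precipitation. DNase-treat, and check for inhibition by reverse transcribing two RNA dilutions.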